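A hasty reader of pooled choice data would say that trained mice repeat their mistakes. While engaged, they actually tend to switch after an error. Spells of disengagement, spent choosing one side, supply so many errors that they overturn the estimate. Fitting each state separately recovers the pattern. An overall result can thus misdescribe the components that produced it.

**Exercise**

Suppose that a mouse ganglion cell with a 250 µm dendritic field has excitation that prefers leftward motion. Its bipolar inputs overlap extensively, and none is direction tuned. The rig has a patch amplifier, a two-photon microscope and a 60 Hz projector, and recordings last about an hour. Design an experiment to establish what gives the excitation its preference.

**Solution**

The tempting measurement, a bar-noise map of the cell's current, combines inputs much as the behavioural analysis combines states. Every bar recruits several, so their individual profiles vanish, and a map without tilt could be misread as evidence of uniform inputs. The error here is concealment rather than reversal. Also, trials can be sorted afterwards, whereas these inputs act simultaneously and need separating during recording.

Feedforward models show what is at risk. Inputs with matching kinetics generate nearly as much selectivity if their sizes, orientations or surrounds differ, yet the postsynaptic map offers no distinctive clue.

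The central experiment is therefore a space-time map of each input. Express a glutamate sensor, image small regions, and show 20 µm bar noise, first vertical and then at other orientations. Moving from right to left, look for kinetics that quicken, fields that enlarge, or long axes that turn from vertical to horizontal. Surround gradients may run either way. Test any candidate by equalising that property across the fitted inputs and recalculating selectivity.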